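Adult flies stuck in their food can appear after both RNA interference and CRISPR editing of body cells, making the targeted gene look necessary. Yet flies inheriting a complete deletion may move normally. Many insults sicken a fly, so the two methods possibly agree through unrelated artifacts.

Cell biologists face something similar when timing protein export with a cargo released by biotin. Long starvation can delay that reporter while other assays look normal, possibly by slowing its release. Adding cargoes with the same trigger would preserve the doubt. In each case, extra tests help only if they can fail differently.

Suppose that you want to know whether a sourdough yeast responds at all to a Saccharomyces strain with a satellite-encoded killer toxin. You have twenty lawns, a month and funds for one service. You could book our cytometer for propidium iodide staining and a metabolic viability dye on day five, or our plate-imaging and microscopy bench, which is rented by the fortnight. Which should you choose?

The two dyes have different chemistry, but both are read as cell health, much as both fly methods are read as sickness. Adding them to clearing or colony counts is like adding cargoes to one trigger. The risk here runs toward missing an effect, because thousands of healthy cells could persuade you that the toxin does nothing.

We recommend the bench. At least one killer pairing gives no clearing, methylene blue staining or detectable viability loss, but eventually produces a raised white halo enriched in elongated cells. We cannot say whether yours will, and viability gates would not tell you.

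Score killing around day five, then photograph every two days through the fortnight, treating that schedule as provisional. Bring a toxin-cured producer, verified to have lost both its satellite RNA and its ability to kill a sensitive lawn. Measure the ratio of elongated to normal cells beside each producer and in distant lawn, across about ten independent replicates. Attribute a halo to the toxin only if the cured strain lacks it, and record a negative only after these late observations.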